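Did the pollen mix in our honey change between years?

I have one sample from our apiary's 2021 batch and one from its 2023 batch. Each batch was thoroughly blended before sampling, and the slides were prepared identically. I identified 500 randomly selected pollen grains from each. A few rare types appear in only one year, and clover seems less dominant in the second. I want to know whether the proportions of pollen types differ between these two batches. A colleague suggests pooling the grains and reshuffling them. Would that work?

**Best answer:** Yes. Pooling causes trouble when people are measuring a change in total abundance or biomass and subtract the shuffled result as noise. The shuffles retain each year's total, so a real decline gets subtracted too. That job calls for a baseline made by splitting each sample within its own year.

You counted 500 grains both times and are asking only about proportions. Your totals contain no decline to erase, and equal proportions is exactly the hypothesis that reshuffling tests.

1. Make a table with one row per pollen type and one column per batch. Include types seen in only one batch, entering zero for the other.

2. Choose your statistic before testing. A simple one is D = ½ Σ|p − q|, where p and q are a type's proportions in the two batches. It runs from zero for identical mixtures to one for mixtures with nothing in common.

3. Calculate D for the real counts.

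4. Put all 1,000 grain identities in one list, shuffle it, and deal 500 to each batch without replacement. Recalculate D.

5. Do this 9,999 times, and let b be the number of shuffles with D at least as large as the observed value.

6. Calculate the p-value as (b + 1)/10,000. A small value means that the batches differ more than random selection of grains would readily explain.

7. Report D, the p-value and both sets of proportions, so readers can see which types contribute most.

Don't make much of a type represented by one grain in one year and none in the other, since that easily happens by chance. A smaller clover share also need not mean less clover pollen per gram of honey, because other types may have increased. Your conclusion applies to these two batches, and a long-term trend would need more years.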